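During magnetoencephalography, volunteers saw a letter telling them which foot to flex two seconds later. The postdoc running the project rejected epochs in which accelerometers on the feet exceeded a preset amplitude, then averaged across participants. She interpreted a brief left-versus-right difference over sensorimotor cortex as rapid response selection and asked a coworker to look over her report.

Publishing now could mistake feedback from tiny foot movements for response selection, her coworker warned, since amplitude rejection lets small, instruction-specific twitches through. For each volunteer, she should baseline the retained accelerometer traces before the letter and classify the instructed foot across the cue and delay. A cross-validated linear discriminant, compared with shuffled labels, will do. She should then see whether the brain effect remains in people whose feet reveal nothing. If it appears only alongside predictive motion, it may be movement-related. Accelerometers cannot exclude tensing without motion.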